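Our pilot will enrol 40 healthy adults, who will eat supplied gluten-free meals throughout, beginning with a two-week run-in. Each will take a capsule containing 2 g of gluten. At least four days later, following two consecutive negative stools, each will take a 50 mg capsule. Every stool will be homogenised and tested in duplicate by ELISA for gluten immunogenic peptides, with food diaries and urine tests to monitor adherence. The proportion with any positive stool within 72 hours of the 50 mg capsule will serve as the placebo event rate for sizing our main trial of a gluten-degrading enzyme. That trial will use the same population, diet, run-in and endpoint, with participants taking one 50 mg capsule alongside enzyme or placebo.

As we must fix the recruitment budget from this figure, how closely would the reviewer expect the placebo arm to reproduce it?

The pilot and main trial share a population, diet, run-in and endpoint, but only the pilot gives a fortyfold larger dose shortly before the 50 mg capsule. The estimate transfers only if that earlier dose leaves no trace.

Two negative stools do not establish this. Gut contents mix and move unevenly, so some material from the 2 g dose may remain in the proximal colon while the stools ahead of it test negative. Just one percent of that dose corresponds to 20 mg, a substantial addition to the second challenge. Residual peptide could produce a late positive by itself, or lift an otherwise undetectable response over the threshold. Because 50 mg is likely to give results near that threshold, and any single positive counts, a little carryover could change many outcomes.

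Homogenisation and duplicate testing deal well with patchiness within a stool and with assay noise, but cannot reveal what is still in the bowel. Dietary lapses concern me less, since meals are supplied in both studies. The clearance rule could also affect who contributes data. If people with slow transit withdraw or run out of time before qualifying, the estimate will favour those who excrete within 72 hours, whereas the main trial will include everyone. That concern disappears if all 40 complete, but carryover remains.

I would therefore expect the placebo rate to be lower than the pilot figure. I am moderately confident of the direction of the bias, but its size cannot be inferred from this design. Sampling error is also considerable, since a rate near one half in 40 people has a 95% interval of roughly 15 percentage points either way. An overestimate would leave the trial underpowered for a given proportional reduction.

I would not fix the budget from the pilot as written. The investigators should give the 50 mg capsule first, directly after the run-in, and give the 2 g capsule only after the 72-hour collection is complete. They should then size the trial using a rate towards the lower end of the resulting confidence interval.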